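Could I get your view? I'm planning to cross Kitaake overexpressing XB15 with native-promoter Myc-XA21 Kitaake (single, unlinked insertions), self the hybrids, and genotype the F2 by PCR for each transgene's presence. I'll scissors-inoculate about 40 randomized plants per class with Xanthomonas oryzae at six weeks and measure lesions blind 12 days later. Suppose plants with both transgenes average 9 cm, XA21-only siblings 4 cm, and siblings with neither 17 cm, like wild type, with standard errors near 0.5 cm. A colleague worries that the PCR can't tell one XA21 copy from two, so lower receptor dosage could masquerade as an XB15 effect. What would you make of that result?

Let's follow an F2 plant from the moment it inherits its transgenes. Given that it carries XA21, it has a one-third chance of two copies and a two-thirds chance of one. Because the insertions are unlinked, inheriting XB15 doesn't change those odds. Your colleague is right about what the PCR misses, but both XA21 classes should contain the same dosage mixture.

Could chance unbalance them enough? With 40 plants per class, the difference in the homozygous fraction has a standard deviation of roughly ten percentage points. Even if having one copy lengthened lesions by a generous 5 cm, that would typically shift the comparison by about 0.5 cm. We have a 5 cm gap, about seven times its standard error, and dosage scatter is already included in that error.

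Now let's follow the plant to the cut. XA21 resistance strengthens with development, so a badly delayed plant could meet the bacteria before it was fully resistant. Six-week-old Kitaake should be mature enough, and the 4 cm lesions in XA21-only siblings show that resistance is working under these conditions. The extra XB15 is present before wounding and while the bacteria advance along the xylem, so the lesion records its influence over the whole 12 days. We would need a substantial developmental lag specific to XB15 carriers to explain the gap, and nothing here suggests one.

We should read this as XB15 overexpression partly compromising XA21-mediated resistance, consistent with negative regulation. It removes about 5 of the 13 cm of protection, or roughly 40 percent, while leaving substantial resistance. The XB15-only siblings will help show whether it also affects basal susceptibility. Copy-number testing could reduce scatter, but we don't need it to trust this comparison.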